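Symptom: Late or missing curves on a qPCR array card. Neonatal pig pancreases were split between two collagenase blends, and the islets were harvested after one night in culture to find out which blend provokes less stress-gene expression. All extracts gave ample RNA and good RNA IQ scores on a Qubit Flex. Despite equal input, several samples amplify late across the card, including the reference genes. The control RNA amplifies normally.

Likely cause: The RNA is degraded, probably by RNase from leftover acinar cells. IQ can stay acceptable in RNA too fragmented to amplify well. Presume that neonatal pig islets from culture days 0 and 1 have an RNA integrity number (RIN) around 2 to 3 until tested.

Check: Run every extract on a Bioanalyzer or TapeStation. By convention, RIN of 7 or more is good, 5 to 7 needs caution, and below 5 is poor. Plot raw reference-gene Ct against RIN at equal input. A delay of d cycles implies (1 + E)^d times less amplifiable template, where E is fractional primer efficiency.

Remedy: Exclude failing samples, and compare the blends only at adequate, similar RIN. Normalization may not rescue the results, because transcripts decay unequally. If the whole harvest fails, recollect around day 3, when most acinar cells are gone. If the overnight point is essential, use short amplicons and call it exploratory.

Prevention: Evidence on this weakness of IQ is limited. Before screening with IQ alone, check it against RIN and Ct in your own islets, including severely degraded extracts.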